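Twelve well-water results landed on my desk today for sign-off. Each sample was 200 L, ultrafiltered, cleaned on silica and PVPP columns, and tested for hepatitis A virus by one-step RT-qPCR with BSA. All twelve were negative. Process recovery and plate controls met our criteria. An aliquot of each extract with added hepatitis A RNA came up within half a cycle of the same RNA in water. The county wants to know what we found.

Most people would simply report these as not detected, and I should see whether anything argues against that.

My worry with large water concentrates is humic carryover, which can survive both columns and suppress an RNA assay despite BSA. When spiked RNA comes up late, I would add T4 gene 32 protein at 25 ng/µL before resorting to dilution. Its benefit differs between labs and rests on little evidence, so anyone adopting it should compare spiked extracts with and without it.

Here, though, the added RNA ran within half a cycle of water in every extract. At full efficiency, that is at most about 1.4-fold suppression, comfortably inside the conventional two-cycle limit. The check used the hepatitis A assay itself, so no surrogate is masking a larger delay. There is no meaningful inhibition to relieve, and diluting would only cost sensitivity.

I will keep the BSA results and report all twelve as not detected, giving the detection limit per liter and the control results alongside.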